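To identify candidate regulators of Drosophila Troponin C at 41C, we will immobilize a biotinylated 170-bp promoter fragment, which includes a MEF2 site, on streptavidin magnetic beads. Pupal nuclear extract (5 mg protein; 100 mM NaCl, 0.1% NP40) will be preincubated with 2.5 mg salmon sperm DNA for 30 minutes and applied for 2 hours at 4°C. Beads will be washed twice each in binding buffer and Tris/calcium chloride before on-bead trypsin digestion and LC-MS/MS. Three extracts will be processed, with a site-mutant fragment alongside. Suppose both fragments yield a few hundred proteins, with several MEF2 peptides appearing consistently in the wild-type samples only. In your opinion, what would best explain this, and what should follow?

The obvious reading is that MEF2 in the pupal extract binds the promoter fragment through its MEF2 site. A few hundred proteins on both fragments is the expected background for a gently washed DNA pull-down digested on the beads, and will include general DNA- and RNA-binding proteins, abundant contaminants and factors that bind elsewhere in the 170 bp.

That reading would be undone if MEF2 were simply sticking to the beads or to DNA in general, which 100 mM salt and mild washes might allow despite the salmon sperm competitor. However, the mutant sample has the same beads, streptavidin, extract and washes, and nearly the same DNA. Non-specific sticking would put MEF2 in both samples. Mass spectrometry can miss a scarce protein in any one run, but chance sampling is a poor explanation for several peptides appearing with the wild-type fragment in all three extracts and never with the mutant. The hundreds of proteins recovered on the mutant fragment also show that those pull-downs and runs worked.

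The next step is to compare peptide intensities across the paired samples and rank proteins by reproducible wild-type enrichment. Those that track with MEF2 are candidate partners or other site-dependent binders, while sequence-specific transcription factors found on both fragments remain candidates for the rest of the promoter. To learn whether the binding regulates transcription, compare wild-type and site-mutant reporters in pupal muscle and measure Troponin C at 41C expression after stage-restricted Mef2 knockdown. ChIP-qPCR would test occupancy of the native promoter.

The straightforward interpretation holds: MEF2 is recruited to this fragment in a site-dependent way, most simply by binding the site directly, and should go forward as the leading candidate regulator.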